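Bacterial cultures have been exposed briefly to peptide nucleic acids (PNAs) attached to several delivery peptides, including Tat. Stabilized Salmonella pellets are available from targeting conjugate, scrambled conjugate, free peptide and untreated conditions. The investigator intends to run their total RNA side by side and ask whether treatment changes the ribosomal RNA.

The telling detail is that some cells met Tat and PNA joined in one molecule. Band position reflects RNA length plus any effect of preparation on migration. We can therefore write: observed shift = biological change + difference in preparation effects.

Comparing treated with untreated lanes assumes that the last term is zero. With Tat-PNA and hot formamide extraction, that assumption fails: 23S and 16S bands shift strongly even after column cleanup. Free Tat and 5 μM KFF or RXR conjugates are not known to do this, so only cells given each intact conjugate can validate its extraction.

To isolate the preparation term, hold biology constant by splitting one treated sample. Lyse half in hot formamide and half in TE (pH 8.0) with 0.5 mg/mL lysozyme for 5 minutes at room temperature. Use miRNeasy columns for both, and run equal masses beside untreated RNA on a denaturing gel.

A shift shared by scrambled conjugate and absent after lysozyme points to extraction, so keep the lysozyme route. Conjugate binding to RNA is a plausible but untested explanation.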